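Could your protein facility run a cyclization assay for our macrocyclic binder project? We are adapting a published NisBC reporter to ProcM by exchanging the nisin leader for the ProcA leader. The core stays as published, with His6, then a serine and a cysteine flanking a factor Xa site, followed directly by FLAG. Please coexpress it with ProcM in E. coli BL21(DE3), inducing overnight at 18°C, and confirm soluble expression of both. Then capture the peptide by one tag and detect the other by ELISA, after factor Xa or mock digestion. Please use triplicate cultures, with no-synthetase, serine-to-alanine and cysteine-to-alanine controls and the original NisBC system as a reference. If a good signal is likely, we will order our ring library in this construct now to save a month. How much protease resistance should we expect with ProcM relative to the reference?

The signal depends on a thioether holding the two tags together when factor Xa acts between the serine and cysteine. That requires both dehydration and ring closure, so I need to ask whether ProcM will do both on a core that was arranged to suit NisB and NisC.

Exchanging the leader should take care of recruitment, and overnight induction at 18°C is a sensible way to obtain soluble enzyme. Your expression check will reveal a failure there. The no-synthetase and alanine controls should expose incomplete digestion or protection unrelated to a ring, while mock digestion accounts for differences in yield. I therefore expect the assay to be interpretable.

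I am less comfortable with the core. ProcM is known for tolerance because it processes many natural precursors, but those sequences evolved alongside it, and which rings form depends considerably on the peptide itself. Here the cysteine runs directly into FLAG, which begins with aspartate and is strongly acidic. Ring closure needs a thiolate bound at the enzyme's zinc, and nearby negative charge could make that thiolate harder to form or position. NisC also uses zinc, but its acceptance of this junction doesn't establish that a different active site will accept it. ProcM also dehydrates by phosphorylation, whereas NisB uses glutamylation, so a serine placed just after His6 may not suit both equally.

Either problem would leave a soluble peptide carrying both tags that factor Xa still separates. Your controls would show that it had failed, but could not tell us which step was responsible. By then, a library ordered now would carry the same flanking sequences in every member.

My expectation is that ProcM will give clearly less resistance than the reference, possibly little above background. I hold that with only moderate confidence, and the sequence doesn't justify a percentage. It is enough doubt that I can't call a good signal likely.

We can run the assay, but I would hold the library order until it is done. I would include one extra construct with short neutral spacers separating the ring from both tags, and check the products by mass spectrometry with thiol alkylation, since ring closure itself changes no mass. You can then order the library in whichever construct demonstrably cyclizes.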